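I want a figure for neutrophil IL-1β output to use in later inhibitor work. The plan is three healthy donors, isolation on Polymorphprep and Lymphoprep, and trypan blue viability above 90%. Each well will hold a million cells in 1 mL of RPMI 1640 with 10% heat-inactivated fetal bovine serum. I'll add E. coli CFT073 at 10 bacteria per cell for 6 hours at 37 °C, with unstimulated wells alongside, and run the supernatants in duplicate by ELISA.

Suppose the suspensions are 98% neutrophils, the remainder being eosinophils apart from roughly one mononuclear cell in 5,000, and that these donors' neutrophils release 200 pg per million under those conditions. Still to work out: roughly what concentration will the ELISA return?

Your neutrophils contribute 0.98 million cells at 200 pg per million, or 196 pg in 1 mL, so the question is whether anything shifts that appreciably.

Monocytes deserve a check because they release far more IL-1β per cell, and subtracting unstimulated wells won't cancel a contribution that appears only with bacteria. However, you have just 200 mononuclear cells per well. Even if all were monocytes releasing roughly 0.01–0.1 pg each, they would add 2–20 pg, and many will be lymphocytes. Matching the neutrophils would take about 1 pg each, which is implausible. The eosinophils should add little.

The samples also differ from the recombinant standard in containing serum, bacterial products and material from damaged cells, including pro-IL-1β and proteases. Blank subtraction wouldn't correct altered recovery either. Still, kits generally detect the precursor poorly, serum antiproteases limit degradation, and culture medium is a routine matrix. I would expect only a modest bias, which a spike into infected supernatant would reveal.

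Expect roughly 200 pg/mL after correcting for any dilution, almost all of it from neutrophils. That is a reasonable baseline for your inhibitor work.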